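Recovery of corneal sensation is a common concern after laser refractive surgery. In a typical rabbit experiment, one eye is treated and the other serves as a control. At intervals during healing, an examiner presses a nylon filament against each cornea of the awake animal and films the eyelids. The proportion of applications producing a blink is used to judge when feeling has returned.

A hasty tally could declare recovery, or even hypersensitivity, in an eye that still responds weakly to pressure. The error arises when blinks that follow withdrawal are added to blinks that begin under the filament. Rat eyes can show this pattern a week after lacrimal gland removal. The evidence is limited, and whether rabbits do so after laser surgery must be checked by scoring the two phases apart.

1. Choose a stimulus that makes control eyes blink on roughly half the applications.
2. Fix the timings using blinded pilot films. A one-second hold and a half-second release window are untested starting values. Shorten the window if spontaneous blinks often enter it.
3. Apply the filament ten times to the central cornea, filming both tip and lids.
4. Identify the frames of contact and separation. A timer started at contact is no substitute, because actual hold times vary.
5. Record a pressure blink when closure starts between these frames, even if it displaces the filament. Record a release blink when a new closure starts within the window that follows.
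6. Sort the N valid applications into pressure only, release only, both and neither.
7. Calculate sensitivity as 100 × (pressure only + both) / N and the release-only score as 100 × release only / N. Report these and their sum at each visit, alongside blinking in matching unstimulated intervals.

Suppose ten applications give one pressure-only response, one with both blinks and three release-only responses. The combined score of 50% resembles a healthy control, yet sensitivity is only 20%.

When the scores diverge in this way, report reduced pressure responses with increased release blinking, and compare them with epithelial nerve density where possible. Neither spontaneous blinking nor capsaicin responses can confirm mechanical sensitivity. Release blinks have no established cause and should not be labeled pain or artifact. If they prove rare, the distinction will matter little.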